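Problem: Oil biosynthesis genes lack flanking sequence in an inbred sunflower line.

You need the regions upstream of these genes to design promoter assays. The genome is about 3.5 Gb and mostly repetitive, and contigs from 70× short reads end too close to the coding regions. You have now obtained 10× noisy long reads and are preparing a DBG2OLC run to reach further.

Loading every contig to avoid losing a promoter can leave those very regions fragmented. DBG2OLC decides which long reads overlap by the contigs they share, and a collapsed repeat is shared by reads from all over the genome. Very shallow contigs are often errors, and very short ones carry little identifying information.

The remedy is to thin the input. Make a scatter plot of contig depth versus length, and take the band occupied by long contigs as single-copy. Use its observed centre, which will probably be below 70×. Start by keeping contigs longer than 300 bp at 0.5 to 1.5 times that depth. This may eliminate the great majority of contigs and over a third of their bases, but a promoter removed here can still be assembled from long reads.

Use the retained set for both assembly and consensus, then polish with short reads. Support for this approach is slim and may not extend to sunflower, so run the full set with matching settings. Compare N50, total length and BUSCO recovery, and inspect read pairing across your target regions before ordering primers.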